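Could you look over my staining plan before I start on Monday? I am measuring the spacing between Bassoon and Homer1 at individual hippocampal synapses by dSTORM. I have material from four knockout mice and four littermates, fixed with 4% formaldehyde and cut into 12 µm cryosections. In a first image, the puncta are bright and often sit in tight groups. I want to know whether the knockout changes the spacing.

Keep your formaldehyde protocol. That fixative creates false pairs when isolated synaptosomes float in suspension and stick to one another, which is when EGS fixation is worth using. You have sections, where synapses were fixed in place, and close groups are expected in dense neuropil. Quench, permeabilize, block and stain as usual, handling both genotypes together. Register the channels with beads, select side-on synapses while blind to genotype, and measure the distance between the Bassoon and Homer1 peaks across the cleft. Then compare the groups using one mean per mouse.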